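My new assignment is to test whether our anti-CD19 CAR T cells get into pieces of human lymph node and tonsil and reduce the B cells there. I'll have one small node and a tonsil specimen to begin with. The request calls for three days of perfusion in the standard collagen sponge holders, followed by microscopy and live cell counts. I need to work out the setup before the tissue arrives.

The holders need changing. Tonsil in perfused sponges loses immune cells to the medium and survives poorly, so I'd be wasting targets before measuring any killing. It does better in agarose. For lymph node, I can't claim a proven advantage over sponges, but embedded node stays close to fresh viability on day three. Its natural killer cell frequency falls, which I must not automatically blame on treatment.

I'll embed both tissues, with four 3 mm cubes to a chamber in 300 µL of 0.5% agarose at 40 °C. After gelling, they get 10 mL of medium with IL-2 and IL-7, pumped 3 mL forward and back at 1 mL/min with five-second breaks.

It's tempting to free the cubes before dosing, but CAR T cells reach both tissues through the gel and reduce live B cells. I should expect only a small presence, a few percent at the outside.

So the agarose stays. I'll add a million CFSE-labeled cells per chamber at 24 hours, harvest at 72, check sections for entry, and measure killing against matched pieces receiving untransduced T cells.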